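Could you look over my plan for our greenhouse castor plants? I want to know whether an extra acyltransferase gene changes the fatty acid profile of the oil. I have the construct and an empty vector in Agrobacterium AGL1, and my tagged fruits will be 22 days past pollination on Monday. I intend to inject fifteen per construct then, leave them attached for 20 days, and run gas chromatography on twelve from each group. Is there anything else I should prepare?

Postpone Monday's injections until about 40 days after pollination. Getting the gene in before oil accumulates sounds sensible, but seeds injected at 20–30 days nearly all abort within your 20-day wait. At 40 days they are tougher and making oil fastest. By 50 days, little synthesis remains to influence.

You also need more fruits, because even careful injection at 40 days costs 50–60% of them. Divide your target by the survival fraction times the fraction of survivors expressing the gene. If you assume three quarters express it, that means 12 ÷ (0.4 × 0.75) = 40 fruits per construct.

Grow AGL1 to an optical density of 0.2, pellet it, and resuspend in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone. Enter the endosperm with a 0.33 mm needle, make a second hole to release pressure, and deliver about 300 µL. At harvest, confirm expression and compare both oil and losses with same-age controls.

This timing rests on limited evidence, so first open spare fruits to check that the endosperm is accumulating oil and has not begun drying.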